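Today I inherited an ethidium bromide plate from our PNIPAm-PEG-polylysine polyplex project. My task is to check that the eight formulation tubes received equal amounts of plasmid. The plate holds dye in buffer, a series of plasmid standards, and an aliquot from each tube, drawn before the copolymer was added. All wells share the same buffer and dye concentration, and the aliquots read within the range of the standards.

Ordinarily I would subtract dye alone from everything, which removes too much if polymer in a well is quenching the ethidium. With this copolymer present, I would need a polymer-plus-dye blank at each concentration. But these aliquots were drawn before it went in, so none of the wells contains any, and dye in buffer is the right background. I will subtract that reading from standards and aliquots alike, fit the standard curve, and compare the eight plasmid concentrations. No additional blanks are needed for this job.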